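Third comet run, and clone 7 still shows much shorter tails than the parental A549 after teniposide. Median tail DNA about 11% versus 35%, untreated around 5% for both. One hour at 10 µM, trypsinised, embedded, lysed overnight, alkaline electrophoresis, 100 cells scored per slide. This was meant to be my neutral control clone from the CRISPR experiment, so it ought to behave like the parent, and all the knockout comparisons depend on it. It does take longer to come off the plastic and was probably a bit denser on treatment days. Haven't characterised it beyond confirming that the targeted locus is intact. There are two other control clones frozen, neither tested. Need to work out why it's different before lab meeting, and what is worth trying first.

My best bet is handling, so repeat with matched density and harvesting before blaming the clone. Teniposide complexes reseal within minutes of drug removal, so clone 7's longer trypsinisation could erase much of its signal. Denser A549 cultures also cycle less and make less TOP2A, pushing the result the same way.

Seed both lines to reach about 50% confluence. Treat one set as usual, and detach another first, then treat in suspension with 10 µM for an hour and embed immediately, keeping drug in any washes and the agarose. If only the suspension set matches the parent, harvesting was responsible, and you can use that method throughout. If both match, it was density. Thaw the other two controls today so they can join the next run.

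If the gap persists, a real clonal difference is likely, most probably lower TOP2A or slower growth, followed by increased drug efflux. A TOP2A western and a DNA content profile address the first two. An equal response to about 100 µM hydrogen peroxide on ice would show that the comet procedure works in both lines.

Should the other controls match the parent, use both and report clone 7 as an outlier. If they all differ, you'll need several knockout clones or a rescue. For lab meeting, call the knockout comparisons provisional, since handling could affect those too.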